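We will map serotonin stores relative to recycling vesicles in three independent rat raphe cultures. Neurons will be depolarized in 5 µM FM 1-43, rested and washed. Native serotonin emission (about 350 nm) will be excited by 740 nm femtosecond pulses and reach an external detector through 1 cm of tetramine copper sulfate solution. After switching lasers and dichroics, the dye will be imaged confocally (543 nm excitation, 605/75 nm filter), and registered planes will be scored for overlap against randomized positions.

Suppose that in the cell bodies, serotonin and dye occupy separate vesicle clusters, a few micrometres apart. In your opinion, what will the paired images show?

The paired images should show serotonin spots and dye spots in different places, since a few micrometres is well above the lateral resolution of either method.

False overlap could arise if FM 1-43, which the 740 nm pulses can also excite, reached the serotonin detector. However, it emits mainly at roughly 550–650 nm, where the deep blue copper solution absorbs strongly while passing near-ultraviolet light. Leakage should therefore be negligible. Conversely, 543 nm light does not excite serotonin.

The straightforward expectation holds. The merged planes will show two distinct sets of clusters, with overlap at or below the randomized level.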